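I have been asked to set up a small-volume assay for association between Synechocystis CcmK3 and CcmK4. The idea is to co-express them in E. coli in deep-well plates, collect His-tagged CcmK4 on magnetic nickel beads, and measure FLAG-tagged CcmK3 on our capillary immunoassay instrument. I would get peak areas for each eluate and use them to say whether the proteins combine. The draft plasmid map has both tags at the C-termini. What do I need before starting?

The instrument can only measure what the beads bring down, so the plasmid matters most. For this pair, two C-terminal tags mean less recovered bait and less partner signal, and I could mistake a small peak for poor mixing. Two N-terminal tags weaken the signal too.

I'll put a CcmK4/CcmK4 control on each plate and confirm bait recovery before interpreting any FLAG peak. I expect a strong CcmK3 peak, though smaller than the control's. Today I'll redraw the map with His4 on CcmK4's N-terminus, keeping FLAG on CcmK3's C-terminus.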